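A student of feeding behaviour might assume that a rat's pause after eating reflects that meal alone. Yet one gram eaten on top of two fills the gut as much as three eaten from empty. For an identical pause, minutes per gram makes the smaller meal seem three times as satisfying.

An unknown, the earlier contents, has been assigned a value, and the error has moved into the result. Any calculation that stipulates what it has not measured is open to this.

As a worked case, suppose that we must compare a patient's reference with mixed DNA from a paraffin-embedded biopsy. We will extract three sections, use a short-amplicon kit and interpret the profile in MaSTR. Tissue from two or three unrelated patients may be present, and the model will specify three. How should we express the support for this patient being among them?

We are stipulating the donor count, much as the student stipulated an empty gut, and the likelihood ratio (LR) inherits any error. In good-quality mixtures, an excess donor drives MaSTR's Simple ("sub-source") LR above 1 for non-contributors, probably by giving them more components to match at separate loci. We should suspect this in fixed tissue too, where it could link the biopsy to the wrong patient.

Use the Overall LR, notwithstanding its "sub-sub-source" name. It evaluates the entire profile in each position before averaging, which tests whether the patient is present at all. First analyse known fixed-tissue mixtures at the true count, one fewer and one more, recording both LRs. Non-contributors' Overall values should remain below or near 1. Then report the biopsy's Overall LR under both two and three contributors.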